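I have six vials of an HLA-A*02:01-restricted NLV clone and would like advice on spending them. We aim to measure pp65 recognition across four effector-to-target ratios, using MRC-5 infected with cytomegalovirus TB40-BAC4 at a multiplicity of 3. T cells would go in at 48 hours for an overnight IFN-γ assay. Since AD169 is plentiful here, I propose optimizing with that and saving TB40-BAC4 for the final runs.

Optimizing on the convenient strain is customary, but even an excellent AD169 response cannot validate your final runs. With T cells introduced at 48 hours, this kind of clone can release nothing above background against TB40-BAC4. The picture is mixed across laboratories, since engineered pp65 effectors present throughout infection do react to TB40.

Spend your first vial finding out how your own materials behave. Use your highest effector ratio and hold the multiplicity at 3. Introduce the clone immediately in half the wells and at 48 hours in the rest. Each half needs both viruses, uninfected MRC-5 and peptide-pulsed MRC-5. Read neat supernatant after one and two days together.

For a control on the infected cells themselves, include an HLA-C*07:02-restricted clone against IE-1 CRV. Its response to TB40-BAC4 is unimpaired when targets receive 300 U/mL IFN-γ for the 72 hours preceding infection. Rinse before infecting.

Should pp65 recognition of TB40-BAC4 alone fail, try extending continuous co-culture, then a different dose or more avid effectors separately. Keep the other five vials for a setup that detects TB40-BAC4.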